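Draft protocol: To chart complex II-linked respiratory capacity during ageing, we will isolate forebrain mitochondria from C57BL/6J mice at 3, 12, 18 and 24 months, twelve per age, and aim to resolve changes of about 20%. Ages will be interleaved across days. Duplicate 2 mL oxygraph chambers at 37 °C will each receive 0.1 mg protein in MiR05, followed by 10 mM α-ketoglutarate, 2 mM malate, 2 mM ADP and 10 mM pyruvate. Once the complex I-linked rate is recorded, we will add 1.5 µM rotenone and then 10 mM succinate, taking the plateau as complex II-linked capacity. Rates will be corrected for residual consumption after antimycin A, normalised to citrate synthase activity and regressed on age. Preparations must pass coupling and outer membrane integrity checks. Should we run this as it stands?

Let's start with what could distort an age trend. Interleaving protects us against daily drift, antimycin removes residual consumption, and the integrity checks guard against damaged preparations. Citrate synthase could change with age, but we can see that by also expressing rates per milligram of protein. The Nnt defect of this strain is shared by every group. Twelve mice per age is reasonable for a 20% change if we assume variation between animals of around 15%.

What none of this tells us is whether the final plateau really is complex II capacity. By the time we add succinate, the chamber contains 2 mM malate and has been running NAD-linked respiration. Oxaloacetate formed during that stage can bind tightly to succinate dehydrogenase. Pyruvate helps remove it, and rotenone suppresses further production by keeping NAD reduced, so we have some protection, although inhibitor already bound can be slow to leave.

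Rotenone does not remove the malate, however. Malate competes with succinate for the dicarboxylate carrier and equilibrates with fumarate, the product of complex II. At millimolar concentrations it can depress succinate-supported respiration, and we cannot assume that 10 mM succinate overcomes this. We could get a flat, reproducible plateau from mitochondria that pass every quality check and still be measuring a partly inhibited rate.

Would that matter if all ages receive the same mixture? A constant fractional inhibition would preserve the relative trend, though it would understate capacity. But transport and inhibitor handling might themselves change with age, which could create or conceal a 20% difference. We don't know that they do, and duplicate chambers given identical additions cannot tell us.

So we should not run it quite as it stands. Before committing the cohort, let's split preparations from about three young and three old mice, comparing the written sequence with rotenone, succinate and ADP alone. If the plateaus agree closely at both ages, we keep the protocol. If the simpler mixture gives higher rates, we measure complex II in its own chambers throughout. I am fairly confident that some suppression will appear, while an age-dependent bias remains only a risk.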